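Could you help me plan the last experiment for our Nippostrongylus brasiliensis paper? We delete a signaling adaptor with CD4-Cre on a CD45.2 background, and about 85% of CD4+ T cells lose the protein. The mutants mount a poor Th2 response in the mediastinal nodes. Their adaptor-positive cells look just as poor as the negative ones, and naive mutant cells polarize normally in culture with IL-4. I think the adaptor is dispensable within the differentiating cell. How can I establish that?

Neither observation establishes it yet. In the mouse, the deleted majority may leave the Cre escapers short of IL-4, so that both fail. In culture, the IL-4 you add may bypass the adaptor. You need to see mutant cells beside wild-type cells that are responding in vivo.

1. Compare your escapers with cells from separate control mice given the same infection. If the escapers are impaired, their resemblance to deleted cells is inconclusive. Genotype sorted escapers too, since they may have lost one allele or retained protein after deletion.
2. Build the deciding experiment by reconstituting irradiated CD45.1 hosts with equal amounts of CD45.1/CD45.2 control and CD45.2 mutant marrow. The expected gene-sufficient fraction is 1 − md, where m is the mutant share and d is deletion efficiency. Yours rises from 15% to 57.5%. Make control-only chimeras alongside them.
3. Wait at least eight weeks, then infect both groups.
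4. Gate live single CD4+ T cells, split them by donor and discard host events. Include the adaptor stain, because escapers dilute the mutant phenotype.
5. Record each donor's GATA3+ IL-4+ frequency. Also measure the GATA3-high to GATA3-low ratio and IL-4 within each gate, to distinguish differentiation from cytokine output.
6. Check that control cells in the mixed animals respond robustly relative to the control-only group. Everything depends on this, so repeat with a lower mutant share if they are weak.
7. Compare the two donors within each mouse using a paired test.

If both donors respond normally, your interpretation is probably right. If mutant cells stay impaired while their neighbors respond, the adaptor is required intrinsically. If both fail, the question is still open.

The evidence behind this advice is narrow, and IL-4 shortage has not been tested directly, so present it only as a likely explanation for your escapers' behavior.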